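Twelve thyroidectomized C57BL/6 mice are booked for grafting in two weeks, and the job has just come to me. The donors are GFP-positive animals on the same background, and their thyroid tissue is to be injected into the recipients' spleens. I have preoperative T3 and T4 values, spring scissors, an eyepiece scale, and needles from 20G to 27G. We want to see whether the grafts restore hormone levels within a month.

My biggest decision is when to stop cutting. Instinct tells me to go tiny so that no center runs short of oxygen. However, the spleen should reconnect the tissue in about two days, and 0.2 mm bits are liable to be gone within the month, probably because too few follicles escape the scissors. I want the biggest pieces I can inject safely.

A week ahead, I will move each spleen under the skin, vessels intact, for easier access. On the day, I will cut the lobes into thirds and trim to 0.7 mm. Each mouse gets 1.5 mg, roughly four to eight pieces, in 75–100 µL of 0.75% hyaluronic acid.

I will take the 20G needle. Its bore is only about 0.6 mm, but thyroid is pliable, so I must resist another round of snipping. My fallback for bleeding is 0.5 mm through 23G.

Other groups have had mixed outcomes, so I will treat the first few mice as a pilot, checking their hormones and GFP-positive follicles at four weeks before grafting the rest.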